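A microscopist would naturally assume that the best-matching template reveals a molecule's shape. Yet when an image is scanned line by line, movement frays the outline. Templates that permit no movement accommodate the fraying by selecting the wrong shape or angle.

Likewise, someone tracking worms may model their speeds with bell curves, which make extreme readings almost impossible. One odd frame then counts as a change of behaviour, and long bouts shatter. Both fits charge the cost of a false assumption to the thing being measured.

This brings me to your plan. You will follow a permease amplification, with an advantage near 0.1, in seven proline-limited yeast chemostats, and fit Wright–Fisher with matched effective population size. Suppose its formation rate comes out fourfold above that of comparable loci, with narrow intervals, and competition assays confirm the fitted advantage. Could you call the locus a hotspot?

You too have built in an assumption for which your estimates must compensate. Separate generations, without start-up or nutrient dependence, are your frozen template and your bell curve. Your surplus amplifications could be as unreal as the worm's changes of mind.

I wouldn't make the claim. In chemostats at this selection strength, Wright–Fisher itself produces a three- to fivefold excess, with intervals that miss the truth, and competition assays vouch only for the advantage. Please refit each population with an explicit chemostat model, starting from inoculation, and consider a hotspot only if that rate still stands out.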